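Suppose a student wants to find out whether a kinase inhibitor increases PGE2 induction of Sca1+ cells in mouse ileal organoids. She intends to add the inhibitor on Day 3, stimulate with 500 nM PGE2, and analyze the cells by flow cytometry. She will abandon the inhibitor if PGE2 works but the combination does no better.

**Would that outcome justify abandoning it?**

No. Melatonin, a real enhancer, gives exactly that outcome on Day 3, yet works when added on Day 1. Her inhibitor might behave similarly.

**Why doesn't the PGE2 control protect her?**

PGE2 induces Sca1 at both ages, so its success cannot show that enhancement was detectable.

**What should she do?**

She should pretreat on Day 1, with age-matched vehicle and single-agent controls and 500 µM melatonin as a reference. She should keep the inhibitor if the combination lifts Sca1+ cells by more than the separate effects combined.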